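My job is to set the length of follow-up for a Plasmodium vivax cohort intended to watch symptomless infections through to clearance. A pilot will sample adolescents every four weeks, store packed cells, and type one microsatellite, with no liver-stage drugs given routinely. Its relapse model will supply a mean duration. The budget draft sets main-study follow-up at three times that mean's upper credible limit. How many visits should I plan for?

That margin sounds generous, but it rests on a measurement that gives continuation and recurrence the same signature. In such cases a model can settle confidently on the wrong history. Its interval describes uncertainty within its assumptions, and needn't cover the error that they introduce.

Our pilot won't be able to tell a lingering infection from relapses carrying the same allele. For single-locus vivax models with constant rates, the direction is known: long infections tend to get cut into pieces, and both duration and time to relapse come out short. If a true 90-day mean were fitted as 30, with an upper limit of 35, we'd stop at 105 days with many infections still running. We would lose the very clearances we meant to observe.

I therefore can't set the visit count from that limit. I'll treat the pilot mean as a probable floor, and my threefold example as an illustration only. I'll simulate the pilot across shapes, detectabilities, relapse rates and means several times the fitted one, then refit with its exact priors. Follow-up should cover most infections under the longest mean that reproduces our estimate. I'll simulate that longer design too, since extra visits may not stop the splitting. If it still can't recover long durations, the budget request will promise only a probable lower bound.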